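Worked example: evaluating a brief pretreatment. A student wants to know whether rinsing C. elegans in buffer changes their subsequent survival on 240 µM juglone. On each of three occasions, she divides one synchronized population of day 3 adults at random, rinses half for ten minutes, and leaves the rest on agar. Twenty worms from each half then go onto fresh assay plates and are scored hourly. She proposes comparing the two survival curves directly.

Juglone assays need extra age groups when the question concerns change across adulthood. Resistance can increase between days 1 and 3 before it wanes, so the youngest adults may make a misleading reference for old ones. That trajectory is not consistent across laboratories, and anyone studying aging should check it locally.

Here, both groups come from the same day 3 population, divided minutes before exposure. Wherever that age lies on the resistance curve, they occupy the same position. The direct comparison is correct, and additional ages are unnecessary.

Plot Kaplan–Meier curves for rinsed and unrinsed worms, censoring animals that leave the agar at the time they were last seen alive. Compare the groups with a log-rank test stratified by occasion. Report median survival for each group on each occasion, so that readers can judge whether the effect repeats. Since juglone loses potency in plates, paired groups should share a batch and begin exposure together. A reproducible difference can then be attributed to the rinsing procedure in day 3 adults.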